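Will more replicates rescue a count that leaves out the damaged cases? Consider nerve fibres given a drug that preserves their spectrin scaffold in most places but, for reasons unknown, empties other stretches of it. Measure a thousand stained stretches, and you still overrate the protection.

Or take cultures infected with a glowing virus. Dying cells go dark, so untreated wells can look less infected than they are, hiding an antiviral's benefit. The shared problem is a scoring rule that excludes the worst outcomes.

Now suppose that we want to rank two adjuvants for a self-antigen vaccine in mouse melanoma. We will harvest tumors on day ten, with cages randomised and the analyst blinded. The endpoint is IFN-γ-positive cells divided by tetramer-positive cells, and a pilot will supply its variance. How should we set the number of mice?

Our equivalent of the empty stretch or dark cell is a T cell that tetramer cannot detect. In these tumors such cells can still respond to strong peptide, probably because staining demands greater receptor density or affinity. An adjuvant that leaves more of them could earn the higher score, and extra mice would only make us surer of the wrong winner.

So change the endpoint before calculating numbers. Tetramer counts cannot safely anchor a functional fraction, and no general correction factor exists. In the pilot, run both assays on tumor and blood from each adjuvant group to estimate the gap. Reserve cells for tenfold peptide dilutions, IFN-γ intensity and CD107a, with spleen for comparison. Choose one functional endpoint, such as the response at an intermediate dose divided by the top-dose plateau, and size the experiment from its variation between mice.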